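A physiologist might assume that a pressure gradient which suppresses contractions in a short lymph vessel will suppress them in a longer one. It seldom does, even in healthy tissue, probably because the extra resistance leaves too little fluid drag on the wall.

Likewise, an antibody that identifies a receptor variant on donor immune cells may barely stain engineered cells bearing that variant, probably because they carry fewer receptors. In each case, conditions proven on a strong responder make a weaker one look negative.

**Exercise**

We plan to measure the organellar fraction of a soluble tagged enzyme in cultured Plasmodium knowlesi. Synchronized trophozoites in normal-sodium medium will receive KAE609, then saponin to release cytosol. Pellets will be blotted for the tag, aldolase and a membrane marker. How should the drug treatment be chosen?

**Solution**

Calibrating on a convenient marker would again let the strongest responder set a level that others may not answer. Aldolase could be the short vessel or donor cell, while our enzyme lags and is wrongly counted as organellar.

In P. falciparum, a cytosolic enzyme can persist at 100 nM after aldolase has gone, yet leave at 1 µM. The mechanism is unknown, and in P. knowlesi this is only a suspicion. First establish drug-dependent aldolase release with 0.05% saponin, examining stage and lot if it fails. Then compare vehicle, 100 nM and 1 µM for 2 h. Include a version of the enzyme lacking its targeting leader, and accept a dose only if that version leaves completely while soluble organellar markers stay.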